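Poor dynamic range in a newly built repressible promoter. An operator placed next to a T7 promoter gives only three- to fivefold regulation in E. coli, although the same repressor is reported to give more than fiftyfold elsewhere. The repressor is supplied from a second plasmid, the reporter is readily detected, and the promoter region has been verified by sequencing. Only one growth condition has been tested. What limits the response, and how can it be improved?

The most likely limit is too much T7 polymerase relative to repressor. The two compete for overlapping DNA, and abundant polymerase can also saturate the cell's expression capacity, capping ON while OFF keeps climbing. Even saturating repressor leaves a leak proportional to polymerase level and promoter strength. The fiftyfold figure may come from a host promoter and need not transfer. Reduce polymerase induction first, and if basal polymerase is already too high, use pLysS, a more tightly controlled host or a weaker T7 promoter variant.

Next comes operator position. A bound repressor blocks T7 initiation far better than elongation, so repression weakens as the operator moves downstream. Place it within a few bases of the transcription start, as in the standard T7lac promoter, and consider a second operator.

Third, there may be too little repressor for the number of operators. Strengthen its expression or move the reporter to a low-copy plasmid, and confirm that the two plasmids have compatible origins and are both under selection. If repressor and polymerase share an inducer, separate their controls.

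One plate should distinguish these. Cross four polymerase levels with four repressor levels, or with and without the repressor plasmid if its expression is fixed. Include nonfluorescent cells and a no-polymerase control. Better regulation at low polymerase indicates competition or saturation, and continued improvement with more repressor indicates short supply. If OFF plateaus while repressor is still rising, and that plateau tracks polymerase, you have reached the residual leak. A poor ratio there even at low polymerase implicates the operator arrangement. Signal without polymerase points to host transcription, which an upstream terminator can block if it is read-through. If ON is well below the no-repressor control, derepression is incomplete and more inducer is needed.

Subtract cell autofluorescence before calculating ratios, since background alone can turn fiftyfold into fivefold. Also establish repression several generations before inducing polymerase, because stable reporter made earlier lingers in the OFF sample.

If the range remains poor, put the polymerase gene under the same repressor. Repressing both steps is why pET systems are reasonably tight. Where T7 is not essential, a host promoter already validated with that repressor is simpler.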